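How could plain plastic make a disinfectant coating look weak? Roughened plastic takes bacteria out of suspension, probably because they stick to it. Covered with a light-activated coating, it removes few until illuminated. Subtract the plain plastic's loss, and you erase part of the real killing. Any control that moves the readout in the treatment's direction can cheat you like this.

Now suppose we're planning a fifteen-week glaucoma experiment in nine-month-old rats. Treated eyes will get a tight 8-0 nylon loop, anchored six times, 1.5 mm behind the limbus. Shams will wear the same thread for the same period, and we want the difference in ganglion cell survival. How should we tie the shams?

Our control also brings a material into contact with living tissue, and whatever harm it does will be deducted from our result. You might lay the loop flat, thinking it as harmless as plastic. But that fit can double pressure within three to five weeks, even in grown eyes, apparently by tightening. Shams would lose cells, and we'd underestimate the injury.

Because this activity arrives late, neither easy forceps passage nor normal postoperative pressure clears a loop. Tie it very loosely, secure the slipknot with three simple throws, and confirm that you still see gaps above the conjunctiva. Then measure awake pressures every week, having agreed beforehand to accept only shams with at least 80% of readings below 20 mmHg.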